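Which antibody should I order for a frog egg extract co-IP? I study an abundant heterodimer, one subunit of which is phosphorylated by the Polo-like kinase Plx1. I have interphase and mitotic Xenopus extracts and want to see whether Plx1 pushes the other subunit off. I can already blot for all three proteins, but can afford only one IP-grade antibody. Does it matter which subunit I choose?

Buy one against total Plx1. Either subunit antibody would collect the extract's whole supply of dimer, and if Plx1 is touching only a sliver of it, the untouched majority will swamp your effect.

Check that the substrate comes down with Plx1 above an IgG control, then blot both extracts' eluates for your three proteins. Divide partner by substrate, and substrate by Plx1. You are looking for the first number to drop in mitosis while the second stays put. If the two subunits fade together, the kinase is just gripping less dimer.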